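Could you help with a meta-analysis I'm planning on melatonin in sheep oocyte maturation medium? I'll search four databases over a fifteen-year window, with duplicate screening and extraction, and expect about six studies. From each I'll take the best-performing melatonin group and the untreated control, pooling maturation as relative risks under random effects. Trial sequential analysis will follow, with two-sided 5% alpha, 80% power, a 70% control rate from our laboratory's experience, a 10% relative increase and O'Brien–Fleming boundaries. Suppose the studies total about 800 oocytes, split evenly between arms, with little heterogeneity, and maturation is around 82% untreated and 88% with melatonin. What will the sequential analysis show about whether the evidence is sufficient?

Trial sequential analysis calculates a required information size and demands a larger Z value until that size is reached. The control rate matters because it sets both the variance and the absolute difference implied by a 10% relative increase.

Your assumption of 70% rising to 77% requires roughly 1,250 oocytes. With 800, you have about 64% of that, putting the boundary near Z = 2.5 to 2.6. Your data give a relative risk of about 1.07 (95% interval roughly 1.01 to 1.14) and Z of about 2.4. As planned, the result will probably be conventionally significant but fall just short of the boundary, indicating insufficient evidence.

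Using the studies' own 82% control rate, the target becomes 90.2% and requires only about 560 oocytes. You would have passed that size, and the same Z would count as sufficient.

The verdict therefore turns on your assumed rate. Prespecify the pooled control rate and report 70% as a sensitivity analysis. Also combine the melatonin doses or prespecify one, because choosing each study's best group inflates an already borderline effect.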